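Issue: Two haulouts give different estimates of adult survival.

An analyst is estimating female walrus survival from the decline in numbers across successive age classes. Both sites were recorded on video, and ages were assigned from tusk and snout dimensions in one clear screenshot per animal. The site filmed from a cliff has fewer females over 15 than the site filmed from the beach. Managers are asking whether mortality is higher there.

A tusk shows its full length only when it is perpendicular to the line of sight. Otherwise it shrinks by the cosine of its tilt, often in pictures that look perfectly good. Old females then enter younger classes, which a survival model can read as deaths. Different camera positions may make this worse at one site.

Rebuild the ages before refitting. For every sampled animal, inspect roughly 40 seconds of video on each side of the screenshot and find the squarest view of the tusk. Divide its length by snout width from the front or snout depth from the side, then reclassify with the matching thresholds.

No dependable correction factor exists, so compare old and new scores separately at each site. For each original class, calculate the proportion that moved and the average signed shift, with a bootstrap interval. Then see whether the survival gap persists.

If the cliff footage never offers square views, present only 0–2, 3–5 and 6+ years and flag the probable underaging. One adult class cannot support this survival comparison, so tell managers it remains unresolved.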